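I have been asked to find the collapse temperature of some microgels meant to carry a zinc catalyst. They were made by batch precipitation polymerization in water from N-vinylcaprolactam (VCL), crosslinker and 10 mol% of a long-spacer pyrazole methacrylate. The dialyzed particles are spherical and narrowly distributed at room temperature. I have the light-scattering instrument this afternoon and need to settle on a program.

I will measure size from 20 to 50 °C, checking the endpoints first and expecting collapse broadly near 32 °C. VCL exclusion is a concern with fast-reacting, short-spacer pyrazole methacrylamides, whose hydrophobic groups sit near the backbone. Around 15 mol% in batch, they can give unresponsive, nearly pure comonomer spheres, and delayed addition reduces that enrichment. Mine is a long-spacer methacrylate at a loading where composition follows feed, so the recipe can stand. I will equilibrate at each step, report the temperature of steepest shrinkage and cool back to check reversibility.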